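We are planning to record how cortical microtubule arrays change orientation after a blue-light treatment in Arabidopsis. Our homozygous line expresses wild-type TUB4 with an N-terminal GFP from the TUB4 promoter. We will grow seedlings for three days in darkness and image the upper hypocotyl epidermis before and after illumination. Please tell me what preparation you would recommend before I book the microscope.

The standard wild-type GFP-TUB4 fusion has a weakness in roots, where it remains cytosolic and replacing Thr166 with alanine greatly improves labelling. You are imaging the hypocotyl, however, and the unmodified fusion incorporates in shoot tissues, so keep your line. Mount a few dark-grown seedlings to confirm distinct filaments, and compare hypocotyl length and twisting with untransformed controls. Then book your session and measure filament angles in the same cells before and after treatment. Take the baseline quickly, because GFP excitation itself supplies blue light.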